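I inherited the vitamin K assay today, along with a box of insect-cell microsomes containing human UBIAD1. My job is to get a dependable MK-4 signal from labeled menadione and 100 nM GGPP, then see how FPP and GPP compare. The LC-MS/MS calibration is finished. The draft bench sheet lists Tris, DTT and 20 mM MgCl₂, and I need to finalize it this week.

The line I need to change is the MgCl₂. It looks reasonable for a UbiA relative, but here it should depress the very signal I want. Microsomal MK-4 formation is greatest with no supplement, even though FPP and GPP turnover keeps improving up to 30 mM. I cannot optimize on one donor and copy the answer to the rest.

My GGPP buffer will be 100 mM Tris-HCl, pH 8.5, with 1 mM DTT and no added divalent metal. I will then give all three donors their own series of 0, 0.1, 1, 10 and 30 mM MgCl₂. Dividing each supplemented MK-4 rate by the unsupplemented rate and subtracting that from one gives the fraction lost. Magnesium goes on the sheet only where it helps, and my comparison will show both a common buffer and each donor's best, with concentrations labeled.

I should confirm all this before relying on it, since other groups' results are mixed. A different preparation, especially a purified or chelator-washed one, will need new magnesium and pH curves.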